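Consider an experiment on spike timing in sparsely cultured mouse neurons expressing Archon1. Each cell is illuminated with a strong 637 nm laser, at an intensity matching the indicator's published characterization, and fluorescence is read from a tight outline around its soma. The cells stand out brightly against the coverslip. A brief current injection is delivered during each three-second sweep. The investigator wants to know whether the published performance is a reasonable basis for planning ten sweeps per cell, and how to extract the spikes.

The published performance is a reasonable guide here, and the ordinary analysis applies. Archon1's photostability becomes misleading when it is carried over to lamp-lit or LED-lit tissue averages. There the indicator is weakly excited, background fluorescence is pooled with it, and the recording can sink by several percent within seconds. This experiment measures bright individual cells under a strong red laser, which is the condition in which the reputation was established. There is therefore no reason to budget for that larger drift or to change indicators.

The work proceeds as usual.

1. Add up the illuminated time, which is 30 seconds per cell plus focusing, and compare it with the published bleaching curve at the same intensity. Expect little loss within any one sweep. Close the shutter between sweeps.
2. Average the pixels within the somatic outline for each frame. Subtract the mean of a nearby cell-free area to remove camera offset and stray light.
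3. Define F0 as the mean corrected fluorescence during the quiet period before the injection. Calculate it afresh for each sweep, so that gradual dimming over the session does not carry into the normalization.
4. Compute ΔF/F0 = (F − F0) / F0. Archon1 brightens on depolarization, so action potentials appear as brief upward deflections.
5. Set a detection threshold well above the prestimulus noise, and record the time of each peak. Where an electrode recording is available, use it to confirm the detections.
6. As routine quality control, inspect the raw traces and compare resting brightness in the first and last sweeps. Exclude cells that moved or lost focus.

The ten sweeps can go ahead as planned. The expectation would need revisiting if the project later moved to averaging patches of a slice under a lamp, because stability in these isolated cells would not establish stability in that recording.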